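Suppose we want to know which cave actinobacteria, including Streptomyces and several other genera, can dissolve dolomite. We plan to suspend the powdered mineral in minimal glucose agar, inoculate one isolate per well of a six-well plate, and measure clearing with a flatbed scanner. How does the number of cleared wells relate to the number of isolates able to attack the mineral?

Every well contains glucose, which suppresses CaCO₃ dissolution by many cave Streptomyces on minimal agar.

A well clears only if its isolate dissolves mineral on that particular medium. Let A be the number that clear only without glucose, B the number that clear either way, and C the number that clear only with it. Then:

Glucose count = B + C

Sugar-free count = A + B

Gain from omitting glucose = A − C

For moonmilk Streptomyces on minimal CaCO₃ agar, B + C at 5 g/l glucose is roughly a third of A + B. The fraction of these dissolvers detected with glucose, (B + C)/(A + B + C), is therefore about a third at best.

Dolomite and other genera may behave differently, so estimate the terms. Spot about twelve isolates in duplicate on minimal agar with 2 g/l dolomite, with and without 5 g/l glucose. Include uninoculated wells and a sugar-free reference with 2 g/l CaCO₃. Score growth and clearing separately after 4 weeks at 28°C.

Make sugar-free wells the starting design, and retain glucose wells if C exceeds zero.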